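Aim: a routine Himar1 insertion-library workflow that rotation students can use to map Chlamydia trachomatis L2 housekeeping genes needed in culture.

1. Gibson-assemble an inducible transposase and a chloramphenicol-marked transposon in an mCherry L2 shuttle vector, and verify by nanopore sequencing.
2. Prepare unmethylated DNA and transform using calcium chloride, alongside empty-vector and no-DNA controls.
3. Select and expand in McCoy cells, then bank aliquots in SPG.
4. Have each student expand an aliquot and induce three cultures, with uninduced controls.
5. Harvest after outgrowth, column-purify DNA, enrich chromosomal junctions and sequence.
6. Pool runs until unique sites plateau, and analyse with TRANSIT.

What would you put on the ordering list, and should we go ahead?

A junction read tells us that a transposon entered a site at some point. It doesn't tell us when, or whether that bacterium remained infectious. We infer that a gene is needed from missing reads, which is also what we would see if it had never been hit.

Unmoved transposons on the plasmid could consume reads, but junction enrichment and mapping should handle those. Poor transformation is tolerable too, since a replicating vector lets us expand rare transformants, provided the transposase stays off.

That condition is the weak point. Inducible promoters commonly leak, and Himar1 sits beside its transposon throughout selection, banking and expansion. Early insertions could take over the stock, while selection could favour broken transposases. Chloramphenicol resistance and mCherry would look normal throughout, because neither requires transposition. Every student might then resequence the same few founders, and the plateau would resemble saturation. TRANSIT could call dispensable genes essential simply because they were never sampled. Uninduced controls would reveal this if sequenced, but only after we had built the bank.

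We might not even get a bank, since early excision can destroy the plasmid and early insertion can kill its host. So what can we choose now to limit all this? We can reduce both how much enzyme leaks and how active it is. Lower activity means pooling more inductions, which is affordable if the strain survives.

Logic alone won't say whether reducing the leak is enough. We have only a small amount of experimental data to go on: in Chlamydia, hyperactive C9 transformants can fail to appear, or fade during passage even with a riboswitch, while the less active E137K variant persists and produces insertions. C9 does work for labs using other hosts, and the difference is unexplained, so we should test our strain.

Let's go ahead and order Himar1 E137K under combined tet and theophylline riboswitch control, both inducers, and the usual supplies for the listed steps. We should accept the bank only after transformants keep pace with the empty vector through as many passages as the whole workflow takes, with few junctions before induction and varied ones afterwards.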